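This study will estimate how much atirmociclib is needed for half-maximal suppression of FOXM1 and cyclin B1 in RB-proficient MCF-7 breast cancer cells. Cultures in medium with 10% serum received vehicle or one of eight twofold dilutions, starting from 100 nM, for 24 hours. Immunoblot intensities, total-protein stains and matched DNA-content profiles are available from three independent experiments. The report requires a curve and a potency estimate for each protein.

Both proteins will be fitted with an ordinary decreasing curve. That choice can fail at a few micromolar, where atirmociclib probably reaches other CDKs and cells collecting in G2/M bring these markers partly back. Here the highest dose is 100 nM. This is below even the biochemical inhibition constants for CDK2 and CDK1, and cellular ATP and serum binding put those kinases much further out of reach. No rebound term or additional cell line is needed.

Each band will be divided by its lane's total-protein signal and expressed relative to vehicle on the same blot. For each experiment, we will fit y = bottom + (top − bottom)/(1 + (dose/IC50)^h), where h is the slope parameter. We will inspect the residuals and report the geometric mean IC50 with a confidence interval calculated on the log scale.

If the lower plateau is not reached, we will call the estimate poorly constrained and report suppression at 100 nM. Falling bands accompanied by G1 accumulation will be read as on-target activity.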